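To estimate cell number, researchers often measure how much resazurin a culture converts into fluorescent product. Anti-androgens can raise that signal in hormone-starved prostate cancer monolayers that aren't growing, apparently by increasing conversion per cell. Any proxy is open to this when treatment alters its supposed constant.

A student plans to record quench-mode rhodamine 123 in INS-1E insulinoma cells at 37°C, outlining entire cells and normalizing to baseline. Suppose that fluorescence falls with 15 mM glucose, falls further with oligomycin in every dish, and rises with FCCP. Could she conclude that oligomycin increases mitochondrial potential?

Her inference also rests on a constant within the drug's reach, and a shift in it would masquerade as biology.

| Part | Cell counting | Potential imaging |
|---|---|---|
| Treatment | Anti-androgen | Oligomycin |
| Assumed constant | Conversion per cell | Mitochondrial fluorescence |
| False conclusion | Growth | Hyperpolarization |

She could not. Oligomycin can dim insulinoma mitochondria, which supply most of the cell's light, so the trace drops without any gain in potential. Replication, normalization and a normal FCCP response all leave this possibility open.

She should measure nuclear fluorescence, which follows cytosolic dye, in regions shown to be mitochondria-free on a maximum projection of the high-pass-filtered recording. She should also plot the filtered mitochondrial signal to detect dimming. Only a nuclear fall would support her conclusion, and if her images cannot resolve nuclei, the oligomycin step must stay uninterpreted.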